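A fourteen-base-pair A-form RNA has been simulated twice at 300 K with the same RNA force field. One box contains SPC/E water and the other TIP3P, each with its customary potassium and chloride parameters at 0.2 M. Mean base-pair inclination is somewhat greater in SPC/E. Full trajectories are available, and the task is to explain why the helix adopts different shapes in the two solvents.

Most people would begin by correlating groove water bridges with inclination. Yet bridges could follow a shape change caused by something else, and here a second cause is built in. Potassium is parameterized separately for each water. The usual SPC/E version makes more contacts with phosphates and the major groove at a given concentration, plausibly tightening the helix through screening.

To separate the causes, let w be 1 for SPC/E water and 0 for TIP3P. Let p be 1 for the SPC/E ions and 0 for the TIP3P ions. Write the mean inclination as

I(w,p) = c + aw + bp + kwp.

Here a describes water, b describes ions and k describes their interaction. The existing runs supply only

I(1,1) − I(0,0) = a + b + k.

No amount of extra sampling splits this sum. Adding salt does not settle it either, because inclination can plateau with concentration while still depending on ion parameters. The missing information lies in the two crossed systems, which give

I(0,1) − I(0,0) = b,

I(1,1) − I(1,0) = b + k.

The average ion effect is the mean of these, b + k/2. Removing it from the total leaves the average water effect, a + k/2. Their disagreement, k, should be reported if it exceeds noise.

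In practice, simulate both crossed systems as diagnostic controls, with box size and ion counts equal across all four. Measure inclination on the central ten pairs, avoiding frayed ends, and obtain uncertainties from independent repeats. Then test the mechanism by counting K⁺ according to distance from the nearest RNA atom, with cutoffs at the distribution's minima, around 3.5 and 6.3 Å. Binding and inclination should both rise with p.

The ion term will probably be the larger, though support across sequences and force fields is thin. These four systems test it for this duplex, without ranking the setups for realism.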